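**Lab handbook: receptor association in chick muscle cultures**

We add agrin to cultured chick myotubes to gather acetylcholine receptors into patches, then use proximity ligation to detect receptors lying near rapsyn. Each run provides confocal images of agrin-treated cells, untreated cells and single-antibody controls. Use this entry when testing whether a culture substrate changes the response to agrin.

Clustered proteins can give larger spots without giving more, so flat counts can conceal changed association.

1. Keep amplification time and threshold constant within runs, because both affect size.
2. Leave large spots whole, since they may carry the response.
3. Record count, integrated intensity and mean area (positive area divided by count) per cell, since any could respond.
4. Before comparing substrates, select the measure that most reproducibly separates agrin-treated from untreated controls. This local check matters because findings for another clustering pair, STIM1 and Orai1, vary between labs without explanation.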